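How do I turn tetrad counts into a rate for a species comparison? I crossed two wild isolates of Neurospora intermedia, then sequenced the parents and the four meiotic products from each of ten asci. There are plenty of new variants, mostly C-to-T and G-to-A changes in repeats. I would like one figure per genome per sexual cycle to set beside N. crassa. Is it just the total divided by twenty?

Only if both parents perform repeat-induced point mutation (RIP), and one alone could produce your pattern. In N. crassa, wild Mauriceville (FGSC2225) is largely deficient, gaining roughly five mutations per cycle instead of over a hundred, even with a proficient mate. Whether your isolates differ similarly needs checking.

Inspect each parent's rid gene, assign mutations to parents using flanking polymorphisms, and divide each detection-corrected count by ten. Average only if both genomes show clustered transitions in repeats. Otherwise, use the proficient parent's rate unhalved, and report the other separately.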